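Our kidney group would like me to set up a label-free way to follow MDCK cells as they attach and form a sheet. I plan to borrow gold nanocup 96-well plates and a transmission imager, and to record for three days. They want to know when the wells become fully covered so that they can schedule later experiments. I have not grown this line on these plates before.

My first instinct is to put a few cells straight onto the gold and let them grow. With Caco-2 cells on these plates, that is a poor choice. They attach better and signal more strongly on polyethyleneimine (PEI) than on bare gold, poly-L-lysine or collagen IV, with coatings at 100 µg/mL, and 10,000 cells or fewer give sparse signals. Whether MDCK cells behave likewise is unproven, and even the Caco-2 results differ between labs. I'll start from that recipe and build a check into the first plate.

1. I'll assign triplicate wells to PEI, bare gold and the kidney group's usual coating, each at 10,000 and 20,000 cells. That makes 18 wells, plus cell-free blanks for every surface.
2. The PEI wells and their blanks will receive 50 µL of 100 µg/mL solution for two hours at 37°C. I won't go stronger, since 1,000 µg/mL brings no further signal with Caco-2.
3. I'll wash those wells twice with sterile water. Free PEI is toxic, so skipping this could spoil the whole comparison.
4. I'll seed 100 µL per well from suspensions of 100,000 and 200,000 cells per mL. The higher density is my intended working condition.
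5. I'll record the signal every 15 minutes and take hourly images for 72 hours. From each image, I'll subtract the mean red-channel intensity of its cell-free regions.
6. Over the first 48 hours, I'll compare blank-corrected signal, coverage and viability across the surfaces, using duplicate sets of wells if the viability test is destructive.
7. I'll look for a plateau and confirm it against the images. Caco-2 levels off at about 72 hours, but MDCK may keep a different schedule. I'll report the time to coverage, which does not by itself demonstrate tight junctions.

If PEI gives healthy MDCK cells with both more coverage and more signal, I'll hand it over as the standard coat. Otherwise, I'll use whichever of the other surfaces does best.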